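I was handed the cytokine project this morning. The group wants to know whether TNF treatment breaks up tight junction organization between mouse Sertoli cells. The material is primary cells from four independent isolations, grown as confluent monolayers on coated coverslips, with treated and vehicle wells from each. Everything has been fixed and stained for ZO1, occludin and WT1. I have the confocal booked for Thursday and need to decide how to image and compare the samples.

The usual approach is to image the stained samples as they are and read the junction pattern, and its flaw appears when those samples are testis cross-sections. A section meets the junctional mesh edge-on, so ZO1 and occludin can overlap basally even when the mesh is in pieces. With sections, I would have to ask for fresh tubules and take confocal stacks of whole mounts before saying anything about continuity.

These cells, though, are monolayers on coverslips. Their junctions run parallel to the glass, and the objective already looks straight at the network. I can follow each border around its cell, and a break will appear as a break. Ordinary imaging will do, so this is my plan for Thursday.

1. I will check the vehicle coverslips first. They need to show connected borders, or I cannot separate a treatment effect from poor culture or staining.
2. I will set laser power and gain on those controls, avoid saturation, and keep the settings for the matching treated samples.
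3. I will have the slides coded, then choose several fields on each using only the WT1 channel. That confirms I am looking at Sertoli cells and keeps the junction pattern from influencing my choice.
4. I will take short stacks covering the full height of the junctions and project them, so that a border drifting out of focus does not look like a gap.
5. I will count cells with complete ZO1 outlines, divide by all Sertoli cells lying fully within the field, and note whether occludin follows the same lines.
6. I will compare treated with vehicle within each isolation, giving four pairs. I will also count nuclei, because detached cells would leave gaps of their own.

My report will describe junction continuity in culture. Whether the monolayers seal is a separate question that would need a functional assay.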